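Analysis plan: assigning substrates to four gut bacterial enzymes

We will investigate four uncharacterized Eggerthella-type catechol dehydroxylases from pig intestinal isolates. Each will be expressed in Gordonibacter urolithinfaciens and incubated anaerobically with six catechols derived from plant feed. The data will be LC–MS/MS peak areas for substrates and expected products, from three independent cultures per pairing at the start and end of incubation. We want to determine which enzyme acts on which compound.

Construct eligibility. An enzyme will enter the analysis only if its construct carries the subunits, the regulators and the complete accessory set of its own cluster. This rule matters more than any later threshold. Conventional inserts of subunits and regulators leave the Eggerthella lenta dopamine and catechin enzymes inactive in this host, and replication cannot correct a false negative built into a plasmid. The requirement is unproven for our four enzymes, but several relatives are active when moved with their accessory sets.

Gene selection. Before cloning, we will examine each locus from end to end, looking for shared accessory genes at the edges of tandem arrays. Neither annotation nor lack of induction will be grounds for exclusion. The dopamine enzyme depends on genes annotated only as hypothetical or helicase-domain, and the catechin accessory set is expressed constitutively. We will not use one common accessory cassette for separate clusters, given that the catechin set cannot serve the dopamine enzyme. All plasmids will be sequenced in full.

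Controls. Every batch will include the relevant donor isolate, the host with empty vector, and sterile medium, each with the same substrate. These will measure donor activity, native host activity and chemical decay, respectively.

Outcome. We will normalize product peak areas to an internal standard and calculate the increase over the incubation. Net formation will equal the increase in the test culture minus the mean increase in the empty-vector cultures. Protein detection will not count as evidence of a functional enzyme.

Decisions. Where all three cultures show net formation clearly beyond the variation among controls, we will assign that substrate to the enzyme. Where the donor converts a compound but the construct does not, we will leave the pairing open and re-examine the locus boundaries and the donor's other candidates. Where neither converts it, we will drop that pairing from follow-up.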